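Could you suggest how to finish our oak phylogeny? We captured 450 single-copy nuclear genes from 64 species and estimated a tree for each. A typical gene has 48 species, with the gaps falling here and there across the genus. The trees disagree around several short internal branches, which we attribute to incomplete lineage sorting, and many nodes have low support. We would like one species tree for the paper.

Use hybrid weighted ASTRAL. Its advantage over unweighted ASTRAL-III can reverse when scattered absences reach about 80% of species per gene, and then I would run Asteroid, unweighted ASTER and ASTRAL-III together. Your genes hold 48 of 64 species, so only 25% are missing. They also span the genus, whereas clade-restricted loci would favor support-weighted ASTRID.

Keep the weak branches, calculate aBayes supports, and rescale each value s to (3s − 1)/2. Then supply all 450 trees with their branch lengths. At your coverage, discounting unreliable quartets usually improves accuracy.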